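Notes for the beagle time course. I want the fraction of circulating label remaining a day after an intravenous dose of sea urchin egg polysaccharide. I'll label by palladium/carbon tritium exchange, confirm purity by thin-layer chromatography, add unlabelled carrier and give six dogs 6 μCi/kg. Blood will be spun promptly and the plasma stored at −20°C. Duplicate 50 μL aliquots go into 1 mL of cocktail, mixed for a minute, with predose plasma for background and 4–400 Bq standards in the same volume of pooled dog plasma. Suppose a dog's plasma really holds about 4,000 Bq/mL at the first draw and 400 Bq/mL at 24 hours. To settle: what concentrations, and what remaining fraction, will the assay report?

Liquid scintillation counting converts tritium's weak beta emissions into light. Plasma water, protein and colour reduce the counting efficiency, so counts must be converted to activity using standards quenched to the same degree. Here the standards contain the same 50 μL of dog plasma as the samples, so that loss cancels in the calibration. Predose plasma supplies the background, and an aqueous-compatible cocktail can accommodate this roughly 5% sample load.

At the first draw, each aliquot holds 4,000 Bq/mL × 0.05 mL, or 200 Bq. At 24 hours it holds 20 Bq. Both lie comfortably within the 4–400 Bq standards. At a rough efficiency of 30–40%, the weaker sample gives about 360–480 counts per minute against a background of a few tens, so a five-minute count has a counting error of roughly 2–3%.

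Any tritium that leaves the polysaccharide but stays in plasma will also be counted. That would matter for measuring intact polymer, but the quantity wanted here is circulating label, which includes it. Unlabelled carrier adds no counts, and decay over days or weeks of storage is negligible with a 12.3-year half-life.

The assay should report about 4,000 Bq/mL at the first draw and 400 Bq/mL at 24 hours, each within a few percent. The remaining fraction is about 0.10, or 10% of the first-draw level.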